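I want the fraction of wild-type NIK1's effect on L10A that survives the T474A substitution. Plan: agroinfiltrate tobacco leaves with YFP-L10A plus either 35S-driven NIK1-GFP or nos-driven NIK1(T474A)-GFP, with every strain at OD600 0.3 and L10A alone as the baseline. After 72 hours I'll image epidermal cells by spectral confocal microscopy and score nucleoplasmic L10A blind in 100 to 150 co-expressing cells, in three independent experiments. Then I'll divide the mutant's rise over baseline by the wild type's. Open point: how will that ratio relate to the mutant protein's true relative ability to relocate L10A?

Let's start with what this ratio needs. Comparing a mutant with wild type by co-infiltration works for matched constructs, where equal bacterial density gives roughly equal amounts of protein. Here we have 35S driving the wild type and nos driving the mutant. Matching OD600 roughly matches T-DNA delivery, but nos is usually much weaker in tobacco, by something like tenfold as a rough guide. So we have changed both the protein and its dose.

Would that matter? We could escape if even the nos dose saturated L10A relocation, but nothing here establishes that. NIK1 is a receptor kinase activated through oligomerisation and phosphorylation, so its abundance is likely to matter, perhaps nonlinearly. Even wild-type NIK1 under nos could look like a partial loss of function. Subtracting the L10A-only baseline does nothing to correct this.

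Does scoring only co-expressing cells rescue us? It selects cells with detectable GFP, which may narrow the gap by favouring the brightest mutant cells, but detectable amounts can still differ severalfold. That is easily as large as the effect we want to measure.

So our ratio will most likely underestimate the mutant's true relative ability, by an amount this design cannot recover. A low value could reflect weak expression, impaired function or both. We should put both alleles in the same vector under the same promoter, confirm comparable full-length protein and membrane localisation, and compare cells over matched, non-saturating GFP intensities. Then the ratio of rises over baseline will estimate the fraction that survives T474A.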